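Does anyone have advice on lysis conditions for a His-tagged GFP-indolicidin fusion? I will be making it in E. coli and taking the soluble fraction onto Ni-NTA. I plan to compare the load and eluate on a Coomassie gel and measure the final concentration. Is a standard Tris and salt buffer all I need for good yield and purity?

I would add sarkosyl. Indolicidin is cationic, and these fusions, even soluble ones, can run through nickel and leave you an eluate full of other proteins. Combine nine parts unclarified lysate with one part 2% sarkosyl, then rotate gently for 15–18 hours at room temperature. That improves binding and yield, and GFP fusions typically come out about twice as pure or better. Spin, load, wash and elute with up to 500 mM imidazole plus 0.2% sarkosyl. Peptide activity afterward is not a given, so dialyze and assay it before use.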